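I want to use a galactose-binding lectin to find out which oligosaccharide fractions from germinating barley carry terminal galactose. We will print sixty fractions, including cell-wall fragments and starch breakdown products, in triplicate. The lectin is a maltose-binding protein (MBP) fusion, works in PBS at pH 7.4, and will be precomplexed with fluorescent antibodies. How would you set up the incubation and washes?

Your probe has a second binding site, on its tag, and your samples include ligands for it. The natural response is to fill that site with a soluble competitor. However, an excess calculated for free molecules can be inadequate against tighter ligands fixed to a surface, probably because neighbouring contacts hold a protein cluster in place whenever one lets go.

For you, MBP could bind the starch fragments and make those fractions appear to contain galactose. The obvious blocker, 10 mM maltose, can leave signals on maltotriose and longer chains while clearing enough others to look effective.

Use maltotriose itself, whose Kd is about 0.16 µM against 1 µM for maltose. Preincubate the probe for 15 minutes in PBS with 0.1% BSA and 10 mM maltotriose, and apply it in that buffer. Wash twice with 0.01% Tween-20 and once without, keeping 1 mM maltotriose throughout as a reasonable starting dose. Alongside, test MBP alone at the same molarity and with the same antibodies, both blocked and unblocked. Assign galactose only to fractions that the fusion lights in triplicate and the blocked tag leaves dark.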